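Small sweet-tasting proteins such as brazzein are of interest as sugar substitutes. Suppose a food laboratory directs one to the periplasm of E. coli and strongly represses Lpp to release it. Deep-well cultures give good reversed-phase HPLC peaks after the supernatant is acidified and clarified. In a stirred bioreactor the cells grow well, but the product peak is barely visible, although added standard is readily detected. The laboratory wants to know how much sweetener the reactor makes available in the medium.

A missing peak does not establish that the product is missing. Strong Lpp depletion causes outer membrane vesicles to bud off, and in reactor medium these probably protect their contents from acid extraction. Added standard never has to escape a vesicle, so its recovery proves little.

Measure the product after dissolving the membranes. Spin out the cells, leave the supernatant otherwise untreated, and heat it in SDS sample buffer. Separate several dilutions on a Tricine gel beside known amounts of pure protein and a preinduction control. Stain with Coomassie and interpolate the intact band within the linear part of the standard curve. Dividing its mass in micrograms by the microliters of original supernatant in the lane gives grams per liter.

A clear band of confirmed identity with little HPLC signal points to failed recovery, and the gel figure should be reported. Return to chromatography only when both methods agree across early, middle and late reactor samples. This behavior is known from just one fusion peptide, so the paired measurement is how to learn whether a sweetener shares it.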